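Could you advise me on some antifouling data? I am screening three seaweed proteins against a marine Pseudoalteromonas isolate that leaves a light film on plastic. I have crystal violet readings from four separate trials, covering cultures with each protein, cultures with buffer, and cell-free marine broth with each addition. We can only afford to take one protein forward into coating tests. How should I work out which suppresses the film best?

Rank them by D, the treated culture's mean absorbance minus the buffer culture's, calculated per plate and tested across trials. This amounts to using cell-free broth with buffer as the blank for everything.

Resist giving each protein its own blank. Some proteins stain more without bacteria than with them, so you could end up choosing whichever best stains empty plastic. Nobody knows how widespread this is, so graph your raw groups first. A cell-free protein reading clearly above its culture cannot be that culture's background, and a lower one may still overstate it.

Beside each D, list the interference I, which is cell-free protein minus cell-free buffer. Provided cultures retain between none and all of that, the real effect falls between D − I and D, plus sampling uncertainty.

Make sure your untreated film is well above the blank, then favour a clearly negative D, which extra dye cannot cause. Near zero means no detectable change, and a rise smaller than I may be spurious. Where candidates' ranges overlap, count attached cells before spending your budget.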